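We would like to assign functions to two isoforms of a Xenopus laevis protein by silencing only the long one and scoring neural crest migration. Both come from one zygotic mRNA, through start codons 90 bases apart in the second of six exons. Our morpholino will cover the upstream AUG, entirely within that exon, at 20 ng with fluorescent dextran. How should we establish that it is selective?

Misplaced injections need not trouble you, since the dextran lets you discard them. More important is that the thing you want to block and the thing you want to spare travel through processing as one unit. Cover part of such a unit and the cell may discard all of it, probably because its recognition signals are obscured.

That unit is exon 2. Losing it would remove both start codons, and you would credit the long isoform with a job that either might do.

A morpholino on a start codon in an internal exon can make the spliceosome skip that exon, while shifting it onto a junction risks intron retention. Effects vary between targets, so amplify exons 1 to 3 by RT-PCR from embryos given 20 ng. Compare with control-injected siblings, using DNase-treated RNA with and without reverse transcriptase, and sequence any smaller or larger band. Call the knockdown selective only if correctly spliced RNA is undiminished against a reference transcript and a blot shows loss of the long isoform alone.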